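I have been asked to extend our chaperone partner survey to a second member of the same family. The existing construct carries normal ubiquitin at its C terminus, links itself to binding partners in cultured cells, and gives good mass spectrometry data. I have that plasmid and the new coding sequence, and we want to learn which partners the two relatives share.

These data come from covalent conjugates that last long enough to be purified. Chains built on the fused ubiquitin's lysine 48 probably get some baits destroyed along with their catch, so one paralog can yield almost nothing while another works well. Simply swapping inserts is therefore unsafe. I will put K48R ubiquitin in both baits and their controls, remaking the old construct to keep the comparison fair. Since the mechanism is unproven and my bait might tolerate either version, I can explore this by blotting both with and without brief proteasome inhibition.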